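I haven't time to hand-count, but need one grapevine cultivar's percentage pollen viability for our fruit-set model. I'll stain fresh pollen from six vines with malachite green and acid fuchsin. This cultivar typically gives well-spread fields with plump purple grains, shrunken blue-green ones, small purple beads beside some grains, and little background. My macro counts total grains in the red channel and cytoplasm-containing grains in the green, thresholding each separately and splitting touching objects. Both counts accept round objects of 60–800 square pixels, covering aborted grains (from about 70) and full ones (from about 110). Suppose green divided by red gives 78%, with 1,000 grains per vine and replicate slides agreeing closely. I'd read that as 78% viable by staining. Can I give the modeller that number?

The macro counts round, dark objects of a permitted size in two channels. Its ratio represents viability by staining only if each object is one grain and the green count contains only full grains.

The choice of channels is reasonable. Malachite green absorbs red light and marks the walls, while fuchsin absorbs green and marks cytoplasm. Well-spread fields and little background limit clumping and general debris, and the size window includes aborted grains, so they should not be lost from the denominator on size.

The purple beads are harder to dismiss. They may be extruded cytoplasm, and they share the colour and roundness that the green count selects. Splitting touching objects would help turn them into separate counts. Their size is not given, but the green count accepts objects from 60 square pixels although full grains start near 110. A bead only three-quarters the diameter of the smallest full grain would pass.

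Without a stained wall, such beads may register in green but not red. Then 65 full grains and 13 beads per 100 real grains would read as 78%. If beads registered in both channels, the inflation would be smaller but still present. Counting 1,000 grains per vine and obtaining close replicates cannot expose this, because every slide would share the bias. The beads may prove too small to count, but nothing stated establishes that.

I would therefore hold back the 78% and rerun the saved images with the green minimum raised to just below the smallest full grains, around 100 square pixels, leaving red at 60 to retain aborted ones. Then inspect the detection overlays for a few fields per vine to confirm that full grains are kept and beads enter neither count. Once they pass, give the modeller the recalculated percentage as viability by staining.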